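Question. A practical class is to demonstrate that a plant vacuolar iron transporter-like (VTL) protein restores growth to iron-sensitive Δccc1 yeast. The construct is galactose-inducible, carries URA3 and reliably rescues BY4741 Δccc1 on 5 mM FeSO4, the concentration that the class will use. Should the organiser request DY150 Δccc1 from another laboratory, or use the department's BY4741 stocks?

Model answer. The demonstration reads a protein's activity through the growth of one host, and a host's other genes can determine whether that activity shows. For unknown reasons, some VTLs rescue Δccc1 in DY150 but fail in BY4741, which makes DY150 the better start for an untested candidate.

That false negative, however, requires a protein whose rescue disappears in BY4741. This construct is known to work in that very background at the intended iron concentration, so a new strain would solve nothing.

The organiser should use the department's stocks. Students should spot fivefold dilutions on galactose medium lacking uracil, with and without iron, beside wild type and mutant carrying empty vector.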